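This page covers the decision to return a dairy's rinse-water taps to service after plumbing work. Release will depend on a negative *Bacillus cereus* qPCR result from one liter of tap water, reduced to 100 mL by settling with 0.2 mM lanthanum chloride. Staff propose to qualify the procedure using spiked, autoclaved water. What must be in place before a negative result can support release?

1. Qualify with non-autoclaved dairy tap water, because lanthanum can work after autoclaving yet give no enrichment in real samples.
2. Spike with 10⁶ CFU per liter and flocculate duplicates with and without 20 mM sodium bicarbonate, added first. Bicarbonate raises capture, but that isn't assured for every supply.
3. Multiply each fraction's qPCR concentration by its volume. A floc share near 10% means nothing was concentrated.
4. Skip bicarbonate if lanthanum alone exceeds 60%, and adopt it if it clearly lifts a share near 10%. Release taps only using a procedure that meets your detection limit.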